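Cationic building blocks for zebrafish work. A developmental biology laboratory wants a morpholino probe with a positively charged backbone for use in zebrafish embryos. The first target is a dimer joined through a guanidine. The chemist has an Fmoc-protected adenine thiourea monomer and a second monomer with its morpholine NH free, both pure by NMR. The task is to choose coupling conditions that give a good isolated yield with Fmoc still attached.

The usual recipe, iodine with 2,2,6,6-tetramethylpiperidine (TMP), gives poor yields here because the base joins the reaction. Although bulky, TMP is a secondary amine and competes with the morpholine NH for the carbodiimide intermediate, so its adducts become the major side products. Using less still leaves a competitor present. Replace it with N-ethylmorpholine, which is tertiary and cannot form a stable guanidine. To the amine in dichloromethane, add iodine, then N-ethylmorpholine, and finally the thiourea. Start with 10–20 equivalents of base, since a large excess raises the yield and leaves Fmoc intact.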